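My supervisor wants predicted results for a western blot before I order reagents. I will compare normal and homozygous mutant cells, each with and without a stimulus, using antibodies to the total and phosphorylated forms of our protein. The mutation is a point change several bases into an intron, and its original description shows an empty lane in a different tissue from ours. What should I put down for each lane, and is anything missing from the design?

Predict total protein in both mutant lanes, possibly at a reduced level, and leave mutant phosphorylation as an open question. Normal cells should show total protein throughout, with phosphorylation responding to the stimulus.

An empty lane describes one tissue under one assay. Beyond an intron's first two bases, a substitution often only weakens splicing, so other cells may produce normal protein or a nearly full-sized version lacking an in-frame exon. Check that your antibody would recognize those products.

What your design lacks is a validated deletion in your own cell type. Run it alongside the other two genotypes, stimulated and unstimulated, using denaturing lysates and a separate membrane for each antibody. Decide whether protein is present from the total blot. A band that disappears only in the deletion means your mutant retains protein, while one that survives deletion suggests cross-reactivity. The mutant's loading-corrected intensity divided by that of normal cells estimates the remainder.

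Some such alleles really are null, but rely on yours as a negative only after it passes this test.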